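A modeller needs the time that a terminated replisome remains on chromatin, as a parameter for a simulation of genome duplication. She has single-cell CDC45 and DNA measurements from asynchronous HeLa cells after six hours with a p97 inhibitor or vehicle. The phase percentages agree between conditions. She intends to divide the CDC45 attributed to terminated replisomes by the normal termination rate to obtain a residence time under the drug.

The matching percentages come from a single endpoint, so they contain no information about speed. Phase occupancy is set by ratios such as S-phase duration/cycle duration. Multiply every duration by k, and k cancels. Six hours without p97 activity appears to approach this case, although arrest outside S phase is inferred from markers.

Bound CDC45 is the sum of unfinished and terminated replisomes. Stalling preserves the first pool while cutting the supply to the second, undermining both her numerator and her assumed termination rate.

Speed requires displacement over time, and hence a cohort marked beforehand. She should label with 10 µM EdU for 20 minutes, sample, wash, add drug or vehicle, and sample at three hours, six hours and control S-phase completion.

DNA signal rises linearly with the fraction replicated, so undivided labelled cells have position p = (mean DNA − G1 peak)/(G2 peak − G1 peak). Progress is p(t) − p(0), with p(0) near 0.5.

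If vehicle cells advance and treated cells lag, her division is invalid. She should study retention after LRR1 or UBXN7 depletion instead, verifying normal synthesis.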